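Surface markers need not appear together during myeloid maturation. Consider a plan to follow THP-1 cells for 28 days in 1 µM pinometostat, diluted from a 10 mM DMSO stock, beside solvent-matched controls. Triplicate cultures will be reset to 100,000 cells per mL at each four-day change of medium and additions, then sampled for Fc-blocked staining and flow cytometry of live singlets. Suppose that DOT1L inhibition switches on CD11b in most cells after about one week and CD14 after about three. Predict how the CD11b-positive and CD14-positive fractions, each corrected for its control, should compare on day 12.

Let's put day 12 on the timeline: we are about five days past the CD11b switch and nine days short of the CD14 switch. Before reading off the answer, we should ask whether subtracting the control removes everything except the drug's effect.

Could weeks in DMSO differentiate the cells? Going from 10 mM to 1 µM is a 10,000-fold dilution, so we have 0.01% DMSO, roughly a hundredth of what is used to differentiate myeloid lines. Medium changes keep it from accumulating, and the controls get the same amount. Subtraction could fail if solvent and drug acted synergistically, but that is implausible at this dose.

Density won't match perfectly, because treated cells may slow down while controls keep growing. But with a doubling time of roughly two days, resetting to 100,000 per mL keeps controls near 400,000 at harvest, well short of crowding. Any small shift in basal staining would hardly erase a change involving most cells.

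So on day 12 we expect the corrected CD11b-positive fraction to be much larger than the corrected CD14-positive fraction. Most treated cells should be CD11b-positive, while CD14 remains near its control level, giving a corrected value close to zero until around day 21.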